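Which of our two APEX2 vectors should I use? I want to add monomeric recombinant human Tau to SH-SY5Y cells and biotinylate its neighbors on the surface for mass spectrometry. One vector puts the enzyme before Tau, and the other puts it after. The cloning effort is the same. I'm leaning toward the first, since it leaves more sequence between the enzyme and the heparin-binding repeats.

Take the second vector, which puts APEX2 at Tau's C-terminus. That fusion binds these neuroblastoma cells efficiently, and its binding rises with dose. Putting the enzyme at the N-terminus can eliminate binding, so you could pay for mass spectrometry and find no receptors on cells that bind Tau perfectly well.

Counting residues from the repeats is therefore a poor guide. Masking of an N-terminal membrane-binding region, altered conformation and a faulty preparation are all possible explanations, and none is confirmed.

Once you have protein, spend one blot on it. Give separate wells your fusion, untagged Tau or APEX2 alone at about 200 nM, and leave a fourth untreated. Hold them at 4 °C for half an hour, wash cold, and blot the lysates beside the inputs. This tests whether you have a usable bait, although it can't guarantee that every native partner is retained.

If the fusion is much weaker than untagged Tau, check that it is intact, then move or shrink the tag and retest. If it matches untagged Tau and exceeds APEX2 alone, go on to labeling.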